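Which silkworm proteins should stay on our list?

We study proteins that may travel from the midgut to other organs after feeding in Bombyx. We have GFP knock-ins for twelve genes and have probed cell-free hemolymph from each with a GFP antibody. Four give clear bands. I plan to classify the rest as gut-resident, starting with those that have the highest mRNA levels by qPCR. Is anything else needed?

Accepted answer: You need a false-negative rate. Tags can be cleaved or hinder secretion, and background hides faint bands, so you might lose half or more of the true positives. That rough figure comes from limited fly work, so check it in silkworms. Put at least five comparably tagged, proven hemolymph proteins, varied in abundance, size and processing, through the same protocol. Divide the number missed by the number tested. If they appear about as often as your candidates, your list may be sound. Label the eight "not detected, inconclusive," however high their mRNA, because expression may not explain misses.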